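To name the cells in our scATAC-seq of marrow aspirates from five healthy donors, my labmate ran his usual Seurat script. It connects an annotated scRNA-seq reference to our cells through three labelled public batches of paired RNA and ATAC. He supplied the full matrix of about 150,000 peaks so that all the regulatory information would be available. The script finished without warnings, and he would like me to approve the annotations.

Before approving, I would change the ATAC input. A single cell registers only a small fraction of those peaks, and their enhancer detail appears to be worth less than the stability gained by summing per gene. Gene activity can therefore lower labelling error, even though bridge integration was designed for peaks. Build it identically for paired and query cells (gene body plus 2 kb upstream), recompute the bridge's ATAC reduction from it, and project the query. Support is narrow, so compare both inputs by balanced error, letting each public batch predict the other two.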